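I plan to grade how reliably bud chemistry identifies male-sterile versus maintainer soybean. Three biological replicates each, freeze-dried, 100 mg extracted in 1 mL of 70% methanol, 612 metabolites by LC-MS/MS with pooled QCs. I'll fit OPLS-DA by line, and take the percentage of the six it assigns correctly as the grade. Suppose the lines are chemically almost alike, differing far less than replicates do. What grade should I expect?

Nearly identical lines ought to classify at about chance, or three of six correct. That expectation applies to samples the model has never seen, though, and this grade comes from the same six used to fit it.

Could it separate them on noise alone? OPLS-DA is given the labels and searches 612 variables for a direction that matches them. With three samples per line, a pure-noise metabolite has a one in ten chance of placing all of one line above or below all of the other. Roughly 60 metabolites should therefore separate the lines perfectly by accident, and the model will combine them. Pooled QCs track analytical stability and cannot prevent this.

A meaningful grade needs held-out samples, with scaling and any feature selection repeated inside each fold. Six samples allow only ten distinct three-versus-three splits, so even a permutation test cannot get below p = 0.1. More biological replicates and an independent test batch are needed.

As planned, expect 100%, six of six, which says nothing about how reliably bud chemistry identifies the lines.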